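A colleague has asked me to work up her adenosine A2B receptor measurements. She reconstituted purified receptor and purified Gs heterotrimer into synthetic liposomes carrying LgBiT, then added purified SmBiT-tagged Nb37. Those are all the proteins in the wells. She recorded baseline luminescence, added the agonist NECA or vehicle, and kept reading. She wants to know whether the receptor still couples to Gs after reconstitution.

Nb37 recruitment can overstate Gs when A2B also activates Gq/11, as it does in HEK293 cells. There I would measure the response remaining in 1 µM YM-254890. These liposomes contain Gs as their only G protein, so no Gq/11 signal can arise and the inhibitor is unnecessary.

I will do the ordinary analysis, dividing each trace by its mean baseline and subtracting the vehicle average from the NECA average. A reproducible rise above vehicle will mean that the reconstituted receptor couples to Gs in response to agonist.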